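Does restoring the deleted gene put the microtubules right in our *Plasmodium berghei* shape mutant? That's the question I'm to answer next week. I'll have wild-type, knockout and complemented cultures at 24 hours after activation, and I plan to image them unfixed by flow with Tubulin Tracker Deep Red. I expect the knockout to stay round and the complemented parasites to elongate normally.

I can't judge a rescue unless I can see microtubules in the wild type. At this age the ookinete membrane lets little dye through, so simply adding it could leave all three lines looking equally empty.

I'll disperse the clumps, give each line 250 µg/mL lysophosphatidylcholine for 2 minutes, and wash. Staining follows, with the tracker at 1:2000 and Cy3 anti-P25 for 45 minutes at room temperature. Since labs disagree on how this stain behaves, my first run also needs untreated wild-type ookinetes, plus 4-hour zygotes to show that the dye is good. Clear labeling without treatment would let me leave that step out.

P25 will define the population, and round cells must stay in, or I'd be discarding the knockout phenotype. I expect only partial labeling even in wild type, so I'll tabulate the fraction for each line and won't count darkness as a defect.

I'll process all three together, judge complementation by the patterns in labeled cells, and reserve fixed samples to confirm it by immunofluorescence.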